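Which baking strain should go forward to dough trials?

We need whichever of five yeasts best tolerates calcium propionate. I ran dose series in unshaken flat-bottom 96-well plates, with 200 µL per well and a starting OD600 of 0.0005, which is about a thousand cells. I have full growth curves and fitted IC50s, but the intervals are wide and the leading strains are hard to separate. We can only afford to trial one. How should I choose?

Rerun the plates with about twenty times more cells, near a final OD600 of 0.01, before choosing. At your density, yeast settle and grow as separate little colonies. The reader sees only a portion of each floor, so chance placement enters your ODs, your IC50s and finally your ranking. The 3% counting error for a thousand cells leaves this out entirely. You need a continuous lawn, and extra replicates would not correct the low readings expected from light passing through gaps.

1. Check the density on your equipment, since 0.01 is a guide with limited support. Set up several densities, measured in an ordinary spectrophotometer, in at least four wells each. Take the lowest at which the curves coincide and the floor is evenly covered.
2. Make ten twofold propionate dilutions, with the highest final dose twice what you would use on agar. Include untreated wells for every strain and a wild-type reference, and keep the medium's pH consistent.
3. Add 100 µL of double-strength log-phase cells to 100 µL of double-strength propionate, and mix with three to six gentle strokes.
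4. Record OD every 15–30 minutes, still without shaking, which can create clumps.
5. View the plate from below after a day, treated wells included. Specks require a heavier inoculum, piles require more volume or fewer reads, and hollow centers require gentler but more thorough mixing.
6. Find when the untreated reference leaves exponential growth, typically at 16–20 hours. Express every OD at that time as a fraction of the same strain's untreated OD.
7. Fit those fractions to y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 dose and H is the slope. Growth rates would lose the most inhibited wells.

Advance the strain whose IC50 is consistently highest. If the leaders still tie, choose on baking qualities, remembering that a single day's growth can miss slight resistance.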